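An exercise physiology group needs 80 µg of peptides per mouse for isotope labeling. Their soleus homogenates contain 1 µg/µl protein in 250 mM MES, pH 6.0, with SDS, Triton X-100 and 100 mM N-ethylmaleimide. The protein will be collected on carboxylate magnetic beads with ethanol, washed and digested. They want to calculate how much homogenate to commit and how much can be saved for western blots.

Protein must first bind, then survive washing, digestion and elution. For input mass M, unbound fraction u and subsequent recovery r, peptide mass is therefore P = M(1 − u)r.

The term most easily misjudged is u. Reasoning from native solubility and repulsion between negative surfaces suggests that most protein escapes, which would greatly inflate the required input. However, these proteins are already denatured. The likely sequence in this process, known as SP3, is that ethanol weakens detergent binding, MES screens charge, and protein aggregates on the beads. Whatever the exact mechanism, take u as about 0.1 or less, with the pH left at 6.0 and the blocking reagent present.

Later losses can bring the overall yield, (1 − u)r, near 0.5. Hence M = 80/0.5 = 160 µg, and committing 200 µl provides a margin.

Shear that aliquot's DNA, mix in 40 µl of 50 µg/µl beads, and shake with 400 µl of ethanol for five minutes. Separate, wash twice with 80% ethanol and digest. On one sample, measure P and obtain u as supernatant concentration times volume divided by M, using matrix-matched standards.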